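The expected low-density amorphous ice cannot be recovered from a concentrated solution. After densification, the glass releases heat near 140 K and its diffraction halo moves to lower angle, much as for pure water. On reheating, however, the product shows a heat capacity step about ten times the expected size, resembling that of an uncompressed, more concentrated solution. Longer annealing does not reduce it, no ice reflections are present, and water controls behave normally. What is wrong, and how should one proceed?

Most likely nothing is wrong with the preparation, but the glass is relaxing without forming low-density amorphous ice (LDA). A solute-dominated glass becomes mobile near 140 K and sheds its densification, giving an exotherm and halo shift much like water's. Its large heat capacity step is the solution's own, so annealing cannot remove it. LDA's is only about 1 J/(mol K).

The large step alone does not prove this, because the sample could have demixed into LDA and a concentrated glass that hides LDA's step. So check the first scan of a pressure-annealed sample. For LiCl, warm to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, quench, and scan at 30 K/min. A separate glass transition near 120 K supports a real transformation, while the same large one near 140 K in both scans favors relaxation. This may not hold for every solute or preparation, so cross-check by diffraction every 2 K. Look for continuous drift versus a second halo growing near 1.7 Å⁻¹, remembering that broad halos can blur the two.

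If it has demixed, run uncompressed glasses at several higher concentrations, with matched thermal histories and heating rates. Match the glass transition temperature to estimate the concentrated component's composition, then use the ratio of step heights to estimate its amount. Check the solute balance, and that the remaining water explains the exotherm, at roughly 0.5 to 0.7 kJ per mole converted.

Separation may have happened earlier if ice formed during initial cooling and was then amorphized by pressure. Look for a freezing exotherm, or a piston step near 1 to 1.5 GPa on cold compression. If you find either, cool smaller portions faster, or emulsify and vitrify under about 0.3 GPa.

If still unsure, use Raman spectroscopy on the OD stretch with a few percent HOD, which helps distinguish LDA, solution and very fine ice. For homogeneous low-density material, try hyperquenching a dilute solution. Otherwise, report a relaxed glass or, if demixed, LDA plus concentrated glass, normalizing the heat to the water that actually converts.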